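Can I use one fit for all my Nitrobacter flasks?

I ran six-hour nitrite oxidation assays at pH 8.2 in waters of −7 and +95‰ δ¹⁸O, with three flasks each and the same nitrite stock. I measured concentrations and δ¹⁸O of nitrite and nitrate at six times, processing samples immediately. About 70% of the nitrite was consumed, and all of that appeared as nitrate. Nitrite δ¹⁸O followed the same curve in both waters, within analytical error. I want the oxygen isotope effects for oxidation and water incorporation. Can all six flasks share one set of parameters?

Yes, fit all six together. Pooling becomes risky when nitrite rapidly exchanges oxygen with water, because the label magnifies errors in the exchange model and fitted isotope effects can drift with water δ¹⁸O. That calls for several graded waters, fitted separately. But your waters differ by about 100‰ and your nitrite curves coincide. Even a few percent exchange would have separated them by a few per mil, so exchange is negligible here.

In the steps below, a positive ε means a normal isotope effect.

1. For each sample, calculate f, the fraction of that flask's starting nitrite that remains.

2. Fit δnitrite ≈ δnitrite,initial − εoxidation × ln f, with one slope for all flasks. This Rayleigh form applies because oxidation is your only nitrite sink. Allow either sign.

3. Correct for any starting nitrate using δnew = (Cδ − C₀δ₀)/(C − C₀), where C and δ are nitrate concentration and δ¹⁸O. Give less weight to early samples, where little has formed.

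4. Calculate the mean composition of the nitrite oxygen that has passed into nitrate: δtransferred = (δnitrite,initial − f × δnitrite)/(1 − f).

5. Fit δnew ≈ ⅔δtransferred + ⅓(δwater − εwater) across both waters, using each flask's measured water value and one shared εwater. At equal f, new nitrate should differ between your treatments by about 34‰, a third of the gap between the waters.

6. Inspect the residuals and propagate the concentration and isotope errors, treating flasks as the independent replicates. If you use priors, check that the data have actually moved or narrowed them.

Report both effects with their intervals, along with the combined nitrate term E = ⅔εoxidation + ⅓εwater. You do not need extra water levels or a biological exchange parameter for these data.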